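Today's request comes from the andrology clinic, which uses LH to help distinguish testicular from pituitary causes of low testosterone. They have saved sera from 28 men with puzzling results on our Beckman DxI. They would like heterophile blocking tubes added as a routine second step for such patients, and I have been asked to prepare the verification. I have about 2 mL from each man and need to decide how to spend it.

Above all, I must reserve enough serum to run each man's treated and untreated aliquots on a Roche Cobas as well as the DxI. Blocking tubes can falsely elevate Beckman LH while Roche stays put, and accepting such a value could make a pituitary problem look testicular.

The shape to plan for is a large cluster of nearly unchanged results with a scattered tail running from double to several dozen times baseline. Evidence in adults is sparse, so I must find out how often this happens in our men. Several sera without interference will go through the same procedure, as one well-behaved control proves little.

I will compute each after/before ratio, display it logarithmically, and tally doublings and halvings alongside the median and range. My flag will be 2.8 times the replicate coefficient of variation, which means 14% if imprecision is 5%.

Flagged increases absent from Roche will count as likely tube artifacts. Decreases that bring the platforms together, after allowing for their ordinary offset, will suggest true interference. For routine use, I will propose sending puzzling sera to Roche first.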